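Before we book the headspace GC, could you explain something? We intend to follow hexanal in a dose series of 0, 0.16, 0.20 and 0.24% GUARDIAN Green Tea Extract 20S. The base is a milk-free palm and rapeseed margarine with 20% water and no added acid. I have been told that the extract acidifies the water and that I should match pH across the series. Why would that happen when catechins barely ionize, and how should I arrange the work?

Something other than the catechins supplies most of the acidity. With a first pKa of about 8–9, they are too weak to account for it at these doses. The source is unsettled: the manufacturer may add acid to stabilize them, the tea may bring its own acids, or acids may form during processing or the heating used to separate the water.

The drop itself is established for your product, base and dose range. The water phase falls from almost pH 8 to just over 4. Your zero point would thus sit more than three pH units away from the rest, and the hexanal curve would combine that change with the effect of dose. Using GC does nothing to separate the two. Working from the measured pH deals with this whether the acid is native or added.

Begin by looking through the supplier's specification. Then make up your lot at 8, 10 and 12 g/L in the water you will use for production, since these are your three doses expressed in the water phase. Measure all three solutions and the water alone.

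Take the lowest reading as the common target. Bring the other extract solutions and one portion of extract-free water to it, using the same dilute acid throughout. Leave a second extract-free portion as it is, and make the five margarines.

To obtain each product's pH, heat a full 0.25 L beaker for two hours at 80 °C, draw off the water by pipette, and cool it to room temperature. Use a glass electrode calibrated at pH 4.01 and 7, and give both controls exactly the same treatment.

Book the instrument for five formulations. Use the acidified control as the zero of your dose curve, and report the unadjusted control separately to show the effect of lowering pH alone.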